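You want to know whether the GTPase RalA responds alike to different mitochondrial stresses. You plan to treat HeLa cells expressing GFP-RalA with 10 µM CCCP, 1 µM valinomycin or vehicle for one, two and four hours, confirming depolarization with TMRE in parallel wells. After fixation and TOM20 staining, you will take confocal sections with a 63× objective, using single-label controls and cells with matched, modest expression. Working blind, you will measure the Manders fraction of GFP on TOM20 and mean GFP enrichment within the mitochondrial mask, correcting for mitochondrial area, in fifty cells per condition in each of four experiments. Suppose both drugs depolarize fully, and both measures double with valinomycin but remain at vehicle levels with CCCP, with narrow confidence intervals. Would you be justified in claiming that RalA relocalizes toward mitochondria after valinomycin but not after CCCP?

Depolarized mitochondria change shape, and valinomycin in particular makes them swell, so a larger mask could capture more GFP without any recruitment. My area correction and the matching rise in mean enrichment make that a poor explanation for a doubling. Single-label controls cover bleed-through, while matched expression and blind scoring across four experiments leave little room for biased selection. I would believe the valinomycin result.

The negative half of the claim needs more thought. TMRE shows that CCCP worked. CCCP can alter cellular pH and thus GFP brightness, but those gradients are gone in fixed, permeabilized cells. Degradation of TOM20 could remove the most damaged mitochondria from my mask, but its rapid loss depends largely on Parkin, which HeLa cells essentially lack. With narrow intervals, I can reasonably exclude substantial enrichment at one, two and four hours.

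That exclusion applies only inside the TOM20 mask, though, because both measures depend on GFP in those same pixels. Would RalA have to enter them to have moved toward mitochondria? It is a lipid-anchored protein that travels on vesicles, so it could collect in puncta beside the organelles, with most of its signal outside their outline. Both measures would treat that signal just as they treat GFP at the far edge of the cell. If valinomycin put RalA on the mitochondrial surface while CCCP gathered it alongside, I could obtain exactly these data with relocalization under both drugs.

I cannot tell from the numbers whether that happens, but the same images can test it. Still blind, I would draw intensity profiles across mitochondria to look for offset peaks, and measure distances from GFP puncta to the nearest mitochondrial edge in every condition. Since depolarized mitochondria can crowd near the nucleus, I would compare those distances with puncta placed randomly in the same region.

I would not be justified in the claim unless proximity also stayed at vehicle levels with CCCP. For now, I could say only that valinomycin increases overlap with TOM20 and CCCP does not.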